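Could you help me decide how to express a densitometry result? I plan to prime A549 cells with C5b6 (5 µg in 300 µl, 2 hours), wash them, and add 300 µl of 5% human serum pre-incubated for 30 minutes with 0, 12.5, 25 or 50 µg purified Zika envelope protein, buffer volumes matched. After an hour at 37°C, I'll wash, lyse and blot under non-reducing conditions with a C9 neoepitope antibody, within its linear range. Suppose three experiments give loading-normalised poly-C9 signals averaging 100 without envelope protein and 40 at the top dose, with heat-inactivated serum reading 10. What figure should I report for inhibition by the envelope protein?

A primed cell carries the C5b6 that survives washing. When serum arrives, C7 and C8 complete the insertion site, and C9 polymerises within minutes. Over the hour, the cell also sheds and internalises some complexes, so the blot measures poly-C9 remaining with the cells. Priming, washing and clearance time are the same in every arm. Differential loss of heavily attacked cells could distort the comparison, but nucleated A549 cells resist human complement well, and extensive lysis in 5% serum is unlikely. Such loss would also tend to understate inhibition.

During pre-incubation, the complement proteins might conceivably be hindered simply by the presence of extra protein. However, 300 µl of 5% serum already contains roughly 1 mg of protein, so the top dose adds only about 5%. That is far too little for crowding or general surface blocking to remove most of the signal. Envelope protein is in large molar excess over C9, but any binding or consumption of complement components would be an activity of the preparation, and not an effect of protein mass.

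The remaining concern is whether heat-inactivated serum is a true floor, since residual terminal components could give a little assembly on primed cells. The possible error is small. Even if the entire reading of 10 were real assembly and the true background were zero, inhibition would only shift from 67% to 60%. Treating it as background shared by both arms is reasonable.

The figure to report is about 67% inhibition of cell-associated poly-C9 at 50 µg envelope protein (about 167 µg/ml), calculated as 100 × [1 − (40 − 10)/(100 − 10)]. It should be calculated within each experiment, averaged, and described as relative to buffer-treated serum after subtraction of the heat-inactivated serum signal.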